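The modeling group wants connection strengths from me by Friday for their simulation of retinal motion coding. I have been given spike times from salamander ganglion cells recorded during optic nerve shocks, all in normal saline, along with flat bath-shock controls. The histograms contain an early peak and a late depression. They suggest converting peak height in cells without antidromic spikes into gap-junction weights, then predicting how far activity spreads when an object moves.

I will recommend leaving those weights unassigned until we have blocker data. The early peak can survive gap-junction blockade that removes the late depression, so part of it may be a shock-induced shift in intrinsic excitability. Their cell selection and flat controls cannot rule this out. Turning the entire peak into coupling could make simulated activity spread much too far.

I will request matched recordings before and during 100 µM meclofenamic acid, testing peak and depression individually against the 320 ms baseline. Disappearance of the depression will be my sign that the drug worked. Any remaining peak gets a separate shock-dependent term, which stays out of the motion simulation. If the depression is also sensitive to 100 µM picrotoxin plus 1 µM strychnine, applied separately, I can justify an inhibitory pathway through coupled amacrine cells.

On Friday I can supply time courses with their mechanisms marked unknown. The intrinsic account is itself unproven, given possible residual coupling, chemical excitation and efferents. Coupling supported by natural correlated firing can stay in the model.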